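A short acidic segment keeps the digestive enzyme trypsin switched off until it is clipped away. Swap it for a different clipping site, and both yield and activity can fall, possibly because the segment also helps folding. A perfectly good site looks poor.

Similarly, a mutation that stops an influenza enzyme gripping the caps on RNA makes it move faster through the nucleus. Cap binding seems to be the brake, yet the speed probably comes partly from losing contact with a host enzyme. In each case, one alteration seems to do more than its designer intended.

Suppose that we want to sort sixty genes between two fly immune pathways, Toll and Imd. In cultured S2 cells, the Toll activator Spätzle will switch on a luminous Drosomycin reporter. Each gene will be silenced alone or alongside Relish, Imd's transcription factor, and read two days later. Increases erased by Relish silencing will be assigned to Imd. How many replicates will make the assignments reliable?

Here again, a single removal is taken to have a single consequence, and any others will be counted under its name. Relish stands where the acidic segment and the cap-binding site stood. If it also supports the Toll readout, Toll regulators will be filed under Imd, however many replicates agree.

This reporter can indeed require Relish alongside the Toll factor Dorsal, while earlier Imd components are dispensable. The mechanism is unsettled and laboratories differ, so first try those knockdowns in your own cells. Check that Imd silencing suppresses an Attacin A reporter stimulated with killed E. coli, and use the pilot's scatter to choose replicate numbers. Then pair each candidate with silencing of Imd or the Toll adaptor MyD88, and ask which its effect needs.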